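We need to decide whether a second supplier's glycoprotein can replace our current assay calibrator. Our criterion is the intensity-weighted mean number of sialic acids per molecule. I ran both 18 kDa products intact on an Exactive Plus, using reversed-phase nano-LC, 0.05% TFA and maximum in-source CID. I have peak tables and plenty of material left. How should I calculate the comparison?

Use Σ(intensity × sialic acid count)/Σ(intensity), but first make sure those intensities belong to glycoforms. TFA adducts can drain real peaks and overlap others, biasing the mean, and your instrument's in-source CID may leave them intact even at 100 V.

For a strong, a middling and a faint glycoform, total the three tallest isotopes across the three leading charge states. Repeat at offsets of n × 113.993/z, for one to three adducts at charge z, and divide by the unadducted total.

If satellites are present, reacquire both products in triplicate using All Ion Fragmentation at 10 eV. This collision-cell activation can lower the ratio by about an order of magnitude. For nearly complete removal, also change entirely to 0.05% difluoroacetic acid, provided you can tolerate poorer separation. Merely diluting or mixing the TFA leaves adducts behind.

This behaviour is not widely established, so confirm it with activation on and off. Look especially for added 291.095 Da losses, because shedding sialic acid would lower your score. Then calculate the means from your proposed compositions.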